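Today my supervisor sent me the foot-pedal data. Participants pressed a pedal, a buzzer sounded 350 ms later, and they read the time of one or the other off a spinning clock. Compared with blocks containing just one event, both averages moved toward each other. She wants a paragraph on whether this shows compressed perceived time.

I can't tell from averages. Answering about the wrong event just 4% of the time would pull each inward by roughly 0.04 × 350 = 14 ms. I'll keep the stray-looking trials and fit each person's pedal reports with (1 − p)fA + p·fO, reversing the roles for the buzzer. Here p is the error rate, and fA and fO are their baseline normal densities placed at pedal and buzzer times. Before writing "perceived," I'll compare that mixture by AIC with a baseline-only null and with causal-inference models, which integrate events that seem causally linked.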